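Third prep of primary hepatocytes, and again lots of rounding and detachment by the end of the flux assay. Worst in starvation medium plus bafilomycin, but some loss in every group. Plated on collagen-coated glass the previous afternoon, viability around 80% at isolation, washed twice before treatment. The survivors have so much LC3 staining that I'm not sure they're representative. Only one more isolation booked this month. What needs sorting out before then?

Sort out attachment first, since every group loses cells. Starvation plus bafilomycin probably finishes off weak ones, so the survivors may well be biased.

- Enrich viable cells with a Percoll spin, aiming for 90% viability, and avoid overdigestion.
- Use fresh collagen I coating, seed near confluence, and remove unattached cells after three to four hours. Include coated plastic for comparison.
- Wash once, gently, with warm medium containing calcium and magnesium.
- Try one and two hours of starvation with 50 or 100 nM bafilomycin, matching the buffer to your CO₂.

Rehearse the coating beforehand, then photograph the same fields before washing, afterwards and at the endpoint. Early loss implicates attachment or handling, while later loss implicates treatment. Seed spare wells for lysates in case the glass fails again.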